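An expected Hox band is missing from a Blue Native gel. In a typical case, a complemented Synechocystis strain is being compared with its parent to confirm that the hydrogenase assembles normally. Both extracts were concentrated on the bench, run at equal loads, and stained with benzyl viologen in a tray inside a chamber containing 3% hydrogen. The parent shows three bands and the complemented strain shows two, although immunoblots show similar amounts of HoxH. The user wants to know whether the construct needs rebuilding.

Restain fresh gels under 100% hydrogen before changing the construct. At room temperature, dissolved H2 is roughly 0.8 mM multiplied by the partial pressure in atmospheres, so this tray receives about 24 µM. Hydrogen serves as the substrate and helps reactivate oxidized [NiFe] enzyme, which matters after handling in air. Complexes differ in how much they need. A major one can be present yet invisible, and the parent's pattern may be incomplete too.

1. Run two chilled, anoxic Blue Native gels with equal loads of 200–400 µg crude protein per lane. Put both strains and a hox deletion on each.

2. While still in the chamber, seal one gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Add tetrazolium chloride if you want a permanent stain.

3. Flush the vessel with 100% H2 at a safely vented gassing station, and maintain that atmosphere for the entire incubation.

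4. Take photographs periodically without letting air in, and stop when no more bands emerge. Base the inventory on this gel.

5. Stain the other gel in chamber gas with matching dye and time. Bands seen only under pure hydrogen are forms that need a high supply.

6. Cut out all active bands that the deletion lacks for mass spectrometry. Label them by apparent mass, then compare with summed subunit masses, allowing repeats. Finding subunits together does not prove that they form one complex, and small ones may be missed.

If the band returns, its earlier absence was not evidence of failed assembly. If it stays missing, slice the lanes and check whether subunit distributions shift before concluding that the complex has come apart.

This advice rests on qualitative evidence from one enzyme, and the mechanism is unsettled, so use your matched gels as the test. Pure hydrogen shows what can be active, whereas lower pressures are appropriate for physiological questions.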